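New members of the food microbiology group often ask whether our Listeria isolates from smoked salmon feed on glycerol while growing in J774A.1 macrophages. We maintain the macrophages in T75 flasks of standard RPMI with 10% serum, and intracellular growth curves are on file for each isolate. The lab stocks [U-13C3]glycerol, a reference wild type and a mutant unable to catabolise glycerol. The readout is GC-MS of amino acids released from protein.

1. Raise the macrophages in standard RPMI, because prolonged glucose deprivation harms them.
2. **At infection, wash and change to glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine.** Never leave a little glucose for the cells' sake. Even 2.5 mM can erase host and bacterial labelling in healthy cultures, possibly by inhibiting host uptake. The threshold is unknown.
3. Keep subsequent media glucose-free for the same reason. Dialysed serum is a sensible but untested precaution.
4. Stop after about six hours to spare the host. Compare viability and colony counts with a glucose-fed flask to detect harm.
5. Measure host and bacterial protein separately, since two blank fractions suggest failed delivery and call for a repeat.
6. Correct for natural abundance, then compute percentage excess as 100 × Σ(i × fᵢ)/n, with fᵢ the fraction carrying i labelled carbons out of n.
7. Judge isolates against the wild type and mutant, which provide positive and negative references. Enrichment well above the host's supports direct use, though only under these conditions.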